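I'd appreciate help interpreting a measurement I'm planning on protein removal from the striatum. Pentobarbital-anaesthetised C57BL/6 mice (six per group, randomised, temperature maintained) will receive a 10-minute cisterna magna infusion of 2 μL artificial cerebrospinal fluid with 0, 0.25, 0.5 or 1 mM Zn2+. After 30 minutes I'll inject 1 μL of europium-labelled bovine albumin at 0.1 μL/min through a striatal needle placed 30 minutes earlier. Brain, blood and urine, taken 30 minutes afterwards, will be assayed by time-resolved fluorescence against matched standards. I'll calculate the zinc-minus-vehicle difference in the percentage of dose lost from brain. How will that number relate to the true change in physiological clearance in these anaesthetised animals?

Loss from brain reflects physiological clearance provided zinc does not open an artificial exit, so the question is whether it could injure vessels enough to let albumin leak into blood. Your highest dose is 2 nmol, or about 0.13 μg. Mixed into roughly 35 to 40 μL of cerebrospinal fluid, that gives around 50 μM, before protein binding, tissue uptake and fluid turnover lower the free concentration much further. Levels will briefly be higher near the cisterna magna, but the albumin sits deep in the striatum, several millimetres away. Opening the barrier there to a 66 kDa protein within little more than an hour would take a much greater local exposure, so leakage is an unlikely explanation for any difference.

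Needle injury, backflow along the track, infusion volume and pentobarbital can all affect absolute loss, but the randomised groups share them, so they should largely cancel on subtraction. Matched standards account for tissue effects on the europium signal, while blood and urine provide supporting evidence that label has left the brain. They need not account for all of it, since some will be in lymph nodes and other tissues.

Your zinc-minus-vehicle difference should therefore be a fair estimate of the true change in albumin clearance over that interval in these anaesthetised mice, with a positive value meaning faster removal. Report it for each dose in percentage points, with a confidence interval reflecting six animals per group.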